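# Undeleted T cells in CD4-Cre knockouts

When CD4-Cre knockout mice lose naïve T cells but retain or gain CD44-high cells, the CD44-high compartment can fill with cells that escaped deletion. This can happen in both CD4 and CD8 lineages, even in young mice.

The tempting reading is that gene loss spares or promotes memory cells. But escapees can outnumber mutants, so total counts understate mutant loss and bulk assays can look too much like wild type. Neither memory markers nor efficient deletion in another subset, or at an earlier age, establishes a population's genotype.

With Zfx deletion, mutant cells persist and divide poorly in vivo, which gives undeleted cells an advantage. Lymphopenia may be what stimulates escapees to expand and become CD44-high, but this has not been shown.

At the age you study, sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both lineages, and run genomic PCR distinguishing floxed from deleted alleles.

- If a subset is undeleted, report escape, not mutant memory formation.
- If mixed, quantify undeleted cells and subtract them from counts.
- If fully deleted, interpret it normally, considering altered differentiation or homeostatic expansion.

For mixed subsets, first try estimating the retained allele fraction by qPCR as r = 2^(−ΔΔCt), normalizing the floxed exon to an unaffected locus and to Cre-negative floxed cells. The fraction of cells with an intact copy is r for a hemizygous gene, and between r and min(2r, 1) for two floxed alleles.

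Outgrowth shows that mutants fail to persist or compete, without separating poor survival from poor division. A workable way to examine these uses young mice and subsets with confirmed deletion. For persistence, inject 1 mg BrdU intraperitoneally, give 0.8 mg/mL in drinking water for 14 days, and chase for 60 days. For division, transfer 2–6 million CFSE-labeled cells intravenously into Rag-deficient hosts, examining lymph nodes for homing on day 2 and division on days 4–7. To study true memory, delete inducibly after effector contraction and confirm deletion there too.

The pattern varies between knockouts. In aged Zfx knockouts, outgrowth is confined to CD8 cells, but do not assume that continued Cre expression protects CD4 cells. In young Prmt5 knockouts, CD44-high CD4, CD8 and regulatory cells are undeleted despite normal CD44-high frequencies. In Hmgcr knockouts, expect about two thirds of remaining peripheral CD4 and CD8 cells to be Cre-reporter-negative. How these last two patterns change with age is not established, nor is the extent of escape in nonlymphoid tissues. If you cannot establish deletion by genotyping or validated protein staining, report only the surface phenotype and do not call the cells mutant.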